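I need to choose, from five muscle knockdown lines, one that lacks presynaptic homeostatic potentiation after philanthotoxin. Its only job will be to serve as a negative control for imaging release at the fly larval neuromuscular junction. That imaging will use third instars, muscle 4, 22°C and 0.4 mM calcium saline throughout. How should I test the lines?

I'll be judging different genotypes under one condition. That can mislead when the verdict is carried elsewhere, because a candidate outside its working range in the test may be inside it in use. Expression constructs that tie when injected into a medaka egg's cytoplasm, for instance, separate widely in its yolk.

Likewise, a knockdown with no potentiation in low calcium can compensate at the physiological 1.5 mM, making a gene look more necessary than it is. But that error needs a gap between test and application, and I have none. My control only has to fail in the imaging saline.

So the ordinary assay will do. I'll record muscle 4 at 0.4 mM, with and without toxin, alongside driver controls. I'll divide mean evoked by mean miniature amplitude, and choose a line whose miniatures shrink while this quantal content stays flat.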